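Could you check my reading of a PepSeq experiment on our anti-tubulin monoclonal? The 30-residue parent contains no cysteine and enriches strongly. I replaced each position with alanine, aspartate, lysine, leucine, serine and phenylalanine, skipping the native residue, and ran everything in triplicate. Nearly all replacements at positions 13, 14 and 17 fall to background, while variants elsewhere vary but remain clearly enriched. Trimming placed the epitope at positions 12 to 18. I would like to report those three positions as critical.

In PepSeq, a newly introduced lone cysteine tends to lower enrichment even far from the epitope. That matters when cysteine variants contribute to a contact call, because their losses may have nothing to do with the residue replaced. Your parent has no cysteine and none of your six replacements adds one, so there is no such penalty to estimate or remove. Your reading is sound, and you can proceed normally.

1. Average the triplicate Z scores for each variant and check that the replicates agree.
2. Plot the means by position, showing wild type and the nonbinding background.
3. Report how many of the tested replacements abolish binding at each position.
4. Mark the trimmed epitope on the same plot.

Positions 13, 14 and 17 fail with most replacements and lie inside the mapped interval, so report them as critical within your panel. The variation elsewhere is compatible with ordinary context effects, which can move scores either way. If you later want to state how much affinity changes, measure it independently, for example by surface plasmon resonance.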